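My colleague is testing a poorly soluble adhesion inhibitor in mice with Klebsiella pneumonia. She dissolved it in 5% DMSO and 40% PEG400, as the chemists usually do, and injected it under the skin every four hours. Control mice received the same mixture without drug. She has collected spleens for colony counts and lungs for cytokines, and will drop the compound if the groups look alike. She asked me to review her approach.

Similar groups would not justify dropping this compound, because the solvent may be a treatment too. PEG400 stops Pseudomonas aeruginosa growing at about 35%, and her mixture can lower organ counts and inflammation even when injected far from an infection. Her control gives a fair comparison, but it cannot restore disease that the solvent has already removed. The evidence comes from one Pseudomonas mouse model, so she must check Klebsiella herself.

I recommend choosing a vehicle for inactivity first. She should stir the dry compound into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water, check pH and tonicity, sterile-filter once clear, and assay concentration and stability. Next she should grow her strain with each excipient, the complete vehicle and medium alone, keeping nutrients equal and watching for any slowing.

She should then pilot the vehicle against equal-volume saline in infected mice, using her actual route, schedule and readouts. If any shift is small beside the benefit she expects, she can repeat the experiment with both saline and vehicle controls.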